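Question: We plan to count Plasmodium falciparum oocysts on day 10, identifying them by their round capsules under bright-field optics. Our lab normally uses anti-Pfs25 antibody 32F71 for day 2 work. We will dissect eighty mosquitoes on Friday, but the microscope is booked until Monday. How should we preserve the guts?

Best answer: Small parasites are easy to overlook, but day 10 oocysts are tens of micrometres wide.

Preservation comes before detection here, which matters whenever it can conceal a probe's binding site. On lipid-spotted membranes, for instance, blocking protein applied first can suppress real binding, possibly by covering the lipids. Likewise, 32F71 apparently misses paraformaldehyde-fixed ookinetes, making infected guts seem empty.

That failure needs a probe that must recognise something, and you are counting by shape. The restriction of 32F71 to unfixed guts or acetone-fixed smears has no bearing on this count. Fix the guts in 4% paraformaldehyde in PBS for about 30 minutes, rinse, refrigerate in PBS and count the capsules on Monday.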